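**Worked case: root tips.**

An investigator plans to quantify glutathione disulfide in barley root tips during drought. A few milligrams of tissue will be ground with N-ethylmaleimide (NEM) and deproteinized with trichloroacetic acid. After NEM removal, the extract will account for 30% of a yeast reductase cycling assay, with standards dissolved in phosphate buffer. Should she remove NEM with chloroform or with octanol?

The product of one operation passes into an enzyme reaction with little dilution. In such handovers, traces of the first operation often impede the second, and controls in fresh buffer give no warning. Sequencing offers an example: an enzyme that opens hairpin adapters cuts poorly in a finished DNA-joining mixture, probably because of an unknown carried-over component, yet works after purification.

Here the first operation is solvent extraction, and the second is cycling. A slowed reductase would be mistaken for a shortage of disulfide, and well-watered roots might give no measurable value against which to judge drought.

The method for blood indicates the choice. Dichloromethane forfeits about half the rate, chloroform somewhat more and ethyl acetate most of it, probably because each partly dissolves in water. Nearly insoluble octanol keeps about 95%. She should extract three times with five volumes of octanol, saving the bottom layer, and neutralize it without evaporation. Standards should follow the same route. Because roots may contain inhibitors of their own, she should also add known disulfide to neat and diluted extracts, looking for nearly complete recovery in both.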